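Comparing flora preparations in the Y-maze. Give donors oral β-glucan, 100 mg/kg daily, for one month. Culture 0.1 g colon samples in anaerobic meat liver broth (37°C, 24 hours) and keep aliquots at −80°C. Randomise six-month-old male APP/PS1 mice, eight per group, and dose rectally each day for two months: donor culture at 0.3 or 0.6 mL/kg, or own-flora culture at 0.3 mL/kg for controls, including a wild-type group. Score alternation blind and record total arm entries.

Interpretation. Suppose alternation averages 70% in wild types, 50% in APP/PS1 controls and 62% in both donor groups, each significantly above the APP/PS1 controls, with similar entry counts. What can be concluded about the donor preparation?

Spontaneous alternation reflects spatial working memory, and a mouse choosing at random between the two other arms scores about 50%. The APP/PS1 controls are therefore at chance, while the wild types perform normally. Both donor groups gain 12 percentage points, which is 60% of the 20-point gap. Similar entry counts make differences in activity an unlikely explanation, and randomisation and blind scoring protect against allocation and observer bias.

The controls receive a live culture, so it is fair to ask whether this shifts the baseline. To create a false benefit, own-flora culture would have to cost the APP/PS1 mice about 12 points while donor culture did nothing. There is little reason to expect that. The organisms come from the animals' own gut, wild types given their equivalent still alternate at 70%, and poor alternation is unsurprising in APP/PS1 mice at eight months, their age at testing. Moreover, the broth, cultured bacteria, handling and rectal dosing are common to all groups, and the lower donor dose matches the control volume exactly. Any general effect of receiving a culture falls on both sides of the comparison, which is what makes this a suitable control.

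The two doses give the same mean, so there is no sign of added benefit from doubling the volume, although eight mice per group could miss a small difference. The comparison tests the preparation as a whole and does not separate the contribution of β-glucan feeding from that of the donors' original flora.

The donor preparation improves Y-maze alternation in male APP/PS1 mice relative to own-flora culture, consistent with a partial rescue of spatial working memory. It recovers a little over half of the deficit, and 0.3 mL/kg is enough to produce the effect.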